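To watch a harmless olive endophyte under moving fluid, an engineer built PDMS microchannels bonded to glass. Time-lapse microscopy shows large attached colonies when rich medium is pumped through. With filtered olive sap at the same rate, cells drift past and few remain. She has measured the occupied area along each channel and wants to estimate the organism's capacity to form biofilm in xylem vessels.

The usual reading takes occupied area in sap as biofilm capacity, but that treats silicone and glass as equivalent to cellulose-rich vessel walls. Accumulation equals attachment plus growth minus detachment. If cells cannot grip, even healthy ones wash out, so the wall must be tested before the organism is judged.

Dissolve dopamine-coupled carboxymethyl cellulose at 20 mg/mL in water and add 20 µL of 1 M NaOH per mL. Fill the channels, hold overnight at 37°C, and flush three times. Check a spare channel for Calcofluor White fluorescence.

Run coated and bare channels with both fluids at identical inoculum and flow, including cell-free controls. Measure growth in sap separately. Calculate occupied area over total area for at least ten fields, correct for background, and repeat with fresh cultures.

Coating may multiply coverage several times, though evidence across strains is lacking, and wettability or dopamine could explain a gain. Once the surface is settled, vary the pump rate, because slow flow can favor biofilm more than stagnant sap or fast flow.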